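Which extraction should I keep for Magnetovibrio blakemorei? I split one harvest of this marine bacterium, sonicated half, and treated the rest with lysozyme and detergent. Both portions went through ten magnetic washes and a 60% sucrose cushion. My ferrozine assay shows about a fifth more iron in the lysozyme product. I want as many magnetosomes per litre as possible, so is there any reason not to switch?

That extra iron could mean worse lysis. Unbroken cells are magnetic, can survive both cleanup steps, and retain non-magnetite iron that broken cells lose.

Count cells before and after disruption with a permeant DNA stain to get the unlysed fraction, u. Iron overstates free magnetosomes by an estimated factor of 1 + ku/[f(1 − u)]. Try 0–1 for k, cell recovery relative to magnetosomes, and 0.25–0.45 for f, magnetite's share of cellular iron, although your species may differ. At 90% lysis, the excess could reach about 45%. Before switching, disrupt any remaining cells, repurify, and measure again.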